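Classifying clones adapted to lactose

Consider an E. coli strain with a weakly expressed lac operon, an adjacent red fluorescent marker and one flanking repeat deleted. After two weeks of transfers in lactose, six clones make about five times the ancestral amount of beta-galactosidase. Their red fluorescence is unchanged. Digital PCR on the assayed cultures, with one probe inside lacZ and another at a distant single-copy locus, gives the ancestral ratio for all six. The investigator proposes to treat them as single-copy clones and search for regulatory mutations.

Sequence the lac promoter in all six clones and the ancestor, as the investigator's reading is sound.

A single-copy call is unsafe when it rests on a neighboring marker alone. Even after a repeat is deleted, duplications can arise that carry the selected gene and leave the marker behind, raising expression with no change in color. Here, however, one probe lies within lacZ, and the DNA came from the cultures that showed high activity. Extra copies sufficient to explain a fivefold rise would have been obvious, wherever their endpoints lay. No further dosage test is needed.

Align the reads to the ancestral promoter and list the differences. Introduce each candidate change into the ancestor, then assay the reconstructed strain beside the evolved clone under the same nonselective conditions. Matching activity shows that the change is sufficient, while a partial increase suggests that another mutation contributes. If a clone's promoter is ancestral, leave it unassigned while you examine the sequence further upstream and look for trans-acting changes, such as mutations in a regulator.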